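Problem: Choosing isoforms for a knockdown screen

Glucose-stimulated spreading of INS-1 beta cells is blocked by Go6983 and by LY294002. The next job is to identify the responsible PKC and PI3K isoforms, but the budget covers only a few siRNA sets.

Most people would order siRNAs against the most abundant isoforms. However, both drugs reportedly affect L-type calcium channels, so neither kinase family may be involved. Repeats, viability checks and phosphorylation blots cannot detect this error.

Before ordering, test an unrelated inhibitor of each kinase and confirm that it stays active. Titrate nifedipine and diltiazem, and try activators such as PMA alone for sufficiency. Screen a family only if its inhibitors agree. If spreading survives the new kinase inhibitors but fails under both channel blockers, test the channel by knockdown first.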